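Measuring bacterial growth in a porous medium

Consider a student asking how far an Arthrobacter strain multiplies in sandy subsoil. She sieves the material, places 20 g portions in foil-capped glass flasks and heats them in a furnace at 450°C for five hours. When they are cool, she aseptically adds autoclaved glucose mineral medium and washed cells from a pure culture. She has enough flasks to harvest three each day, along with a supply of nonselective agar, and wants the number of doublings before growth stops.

A nonselective count measures the inoculant when nothing else in the vessel forms colonies. That condition can fail in soil that has only been irradiated, particularly when dry, because resistant cells may survive and multiply after wetting. Counts from such soil need incubated, uninoculated controls or colony identification before they can be assigned to the added strain.

Here the material spent five hours at 450°C in its final flasks. Neither cells nor spores survive that treatment, and only sterile medium and a pure culture were added afterward. The student can count the colonies as Arthrobacter and follow the ordinary procedure.

1. Harvest three flasks immediately after inoculation. Using the recovered count as the baseline allows for cells that remain stuck to the grains.
2. Incubate the others at constant temperature and moisture, harvesting three daily until the counts level off.
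3. Mix each harvested flask and dry a weighed subsample at 105°C to constant mass to find its dry fraction.
4. Shake another weighed subsample in sterile buffer, using the same shaking time throughout, and prepare tenfold dilutions.
5. Spread 0.1 mL portions on duplicate plates. Incubate them and count those bearing about 30 to 300 colonies.
6. Calculate colony-forming units per gram as CDV/(vm). Here C is the mean colony count, D is the reciprocal of the dilution, V is the suspension volume, v is the volume plated and m is the dry mass extracted.
7. Plot the logarithm of the count against time, showing the variation among flasks, and locate the plateau.
8. Calculate net doublings as log2(N/N0), where N is the plateau count and N0 is the day-zero count.

A hundredfold increase, for example, corresponds to about 6.6 doublings. This is a net figure, since plate counts reflect the balance of division and death.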